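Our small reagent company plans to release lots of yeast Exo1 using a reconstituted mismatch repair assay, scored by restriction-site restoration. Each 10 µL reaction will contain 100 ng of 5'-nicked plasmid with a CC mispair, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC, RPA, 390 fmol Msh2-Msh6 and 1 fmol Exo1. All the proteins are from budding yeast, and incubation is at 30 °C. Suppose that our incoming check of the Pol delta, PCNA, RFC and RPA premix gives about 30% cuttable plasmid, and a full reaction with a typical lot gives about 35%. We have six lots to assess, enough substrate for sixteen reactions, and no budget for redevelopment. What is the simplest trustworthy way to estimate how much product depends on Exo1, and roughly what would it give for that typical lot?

Can I just subtract the premix result? That gives 35 − 30 = 5 percentage points, but the two reactions differ in both Exo1 and Msh2-Msh6. The subtraction isolates Exo1 only if Msh2-Msh6 leaves the background unchanged.

Why would the premix make cuttable plasmid at all? Pol delta, with PCNA loaded by RFC, can extend from the 5' nick and displace the strand through the mispair. That restores the site without mismatch recognition or excision. Nuclease contamination or already cuttable substrate could contribute, but neither is needed to explain it.

Would that route continue unchanged in the full reaction? I cannot assume so. Msh2-Msh6 binds both mispaired DNA and PCNA, and at 390 fmol it exceeds the 290 fmol of PCNA trimer. It could obstruct the polymerase or compete for its clamp, suppressing the background so that most product then requires Exo1. It could instead assist Exo1-independent repair. Either effect would invalidate the premix as a blank.

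Does weak recognition of CC remove that concern? It does not, because Msh2-Msh6 is abundant here and its binding to PCNA does not require a mispair.

Would heated Exo1 or omission of Msh2-Msh6 be a better control? Heating adds uncertainty about residual activity, while omitting Msh2-Msh6 measures dependence on the wrong protein. Leaving out only Exo1 answers the question directly and needs no redevelopment.

What would I run? I would make one master mix containing Msh2-Msh6, test the six lots in duplicate, and give four reactions Exo1 storage buffer alone. That uses 6 × 2 + 4 = 16 reactions. Each lot's Exo1-dependent product is its mean minus the mean of those blanks.

What should the typical lot give? I lean towards Msh2-Msh6 suppressing the background. If the matched blank falls to around 10%, the answer would be 35 − 10 = 25 points, so my working expectation is that most of the product depends on Exo1. That figure is a low-confidence guess, and five points remains possible, but I am confident in the control. I would release no lot whose signal falls within the scatter of those blanks.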